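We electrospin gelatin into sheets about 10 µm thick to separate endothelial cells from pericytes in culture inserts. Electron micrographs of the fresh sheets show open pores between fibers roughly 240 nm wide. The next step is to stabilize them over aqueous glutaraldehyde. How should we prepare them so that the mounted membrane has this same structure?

Aqueous glutaraldehyde gives off water vapor, which can swell and fuse gelatin before crosslinks secure it. An absorbent, removable neighbor should therefore help. Polyvinylpyrrolidone (PVP) absorbs water and stays soluble after exposure.

So spin about 175 µm of PVP fibers, spin the gelatin on top, and crosslink both over 25% glutaraldehyde for 90 minutes, sealed inside a fume hood. The PVP collapses into a film without flooding the pores, while the gelatin keeps its diameter. Mount the stack dry, then dissolve the backing. Moisture uptake is an inferred explanation, so include unbacked gelatin for comparison.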